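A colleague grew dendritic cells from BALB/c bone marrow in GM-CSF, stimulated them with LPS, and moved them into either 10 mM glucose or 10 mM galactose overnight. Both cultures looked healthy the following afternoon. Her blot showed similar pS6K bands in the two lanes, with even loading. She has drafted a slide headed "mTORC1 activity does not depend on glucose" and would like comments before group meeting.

The blot may be sound, but it cannot support that heading, because the galactose cells were probably never short of energy. Galactose shuts down their nitric oxide output, which releases the block on respiration. With ATP maintained, AMPK has no reason to inhibit mTORC1. Matching bands are therefore expected even in cells that respond strongly to glucose shortage.

She should repeat the experiment with glucose reduced and no other sugar added. After 8 hours of LPS in normal medium, she should wash the cells into media made with dialysed serum and 10, 2, 0.5 or 0 mM glucose. She can keep the galactose lane for comparison and should add a 20 nM rapamycin lane to mark full inhibition. About 20 hours later, she should check viability and probe for pACC, pS6K and pS6.

Stronger pACC with weaker pS6K and pS6 in living, deprived cells would overturn her heading. For now, the slide can say only that mTORC1 remains active when galactose replaces glucose.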